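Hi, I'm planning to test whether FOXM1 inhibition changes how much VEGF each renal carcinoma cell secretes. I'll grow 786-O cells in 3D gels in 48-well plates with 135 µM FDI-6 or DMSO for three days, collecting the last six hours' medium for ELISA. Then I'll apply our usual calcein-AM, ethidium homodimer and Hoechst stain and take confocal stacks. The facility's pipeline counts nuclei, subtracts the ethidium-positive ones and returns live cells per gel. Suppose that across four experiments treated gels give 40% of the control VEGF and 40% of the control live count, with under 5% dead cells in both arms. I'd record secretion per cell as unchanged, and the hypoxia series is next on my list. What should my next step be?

Forty percent of the VEGF divided by forty percent of the live count gives an unchanged ratio. The pipeline counts nuclei, though, so this is secretion per live nucleus. It equals secretion per cell only if both arms have similar numbers of nuclei in each cell.

FOXM1 drives genes needed for mitosis and cytokinesis. Slight or brief inhibition might merely slow division, while very strong inhibition might stop cells before mitosis, leaving one nucleus each. Between those outcomes, cells can enter mitosis, fail to separate and survive with two or more nuclei. The 135 µM dose is high, but binding to serum and gel, along with limited solubility, makes the effective exposure uncertain. Three days allows one or two failed divisions, and such cells would still exclude ethidium.

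The size of that error could change the conclusion. If half the treated cells were binucleate, 40% of the control nuclei would represent about 27% of the control cells, and secretion per cell would have risen by half. Four experiments would reproduce the same bias.

The six-hour collection worries me less. A much shorter window would be dominated by diffusion out of the gel, and a much longer one by changing cell numbers. Matched gels should retain broadly similar fractions of VEGF. The denser controls could be more hypoxic, but 786-O cells lack functional VHL and already have stabilized HIF-2α, which should blunt that effect. Dead cells lost earlier would escape the stain, but would contribute little to the final medium. Off-target activity at this dose limits attribution to FOXM1, though it does not alter the arithmetic.

My next step is to reopen the existing stacks before recording the result or starting hypoxia. I would count nuclei per calcein-defined cell body in a blinded sample from both arms of all four experiments, using cells whose boundaries are clear through the depth. If the averages match, the unchanged reading stands, and otherwise they supply the correction to the live counts. Multinucleation is only a risk at present, but I am confident it is plausible enough to justify an afternoon with images already collected.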